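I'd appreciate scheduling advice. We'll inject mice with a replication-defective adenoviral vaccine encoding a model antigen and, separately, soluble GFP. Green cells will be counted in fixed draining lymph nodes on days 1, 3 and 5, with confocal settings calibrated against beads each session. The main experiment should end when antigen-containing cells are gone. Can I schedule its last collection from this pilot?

Your beads take care of instrument drift between sessions. What remains is that you're timing one molecule's disappearance by watching another. Products made together needn't decay together, and if the visible one goes first, the endpoint comes too early.

This happens with a GFP-expressing rabies vaccine in fox tonsils: reporter and nucleoprotein agree on day 1, but later some antigen-rich cells aren't green, probably because nucleoprotein persists in inclusions. Your antigen may behave differently, but if it also outlasts GFP, you would stop collecting while it was still present.

Stain the pilot nodes for the antigen on all three days. Find and count cells in that channel, using unvaccinated and secondary-only controls for the threshold, and record GFP afterward. A growing fraction of antigen-positive cells without GFP would show that green counts shortchange later days. Schedule from the antigen curve, extending the pilot if it hasn't reached background by day 5.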